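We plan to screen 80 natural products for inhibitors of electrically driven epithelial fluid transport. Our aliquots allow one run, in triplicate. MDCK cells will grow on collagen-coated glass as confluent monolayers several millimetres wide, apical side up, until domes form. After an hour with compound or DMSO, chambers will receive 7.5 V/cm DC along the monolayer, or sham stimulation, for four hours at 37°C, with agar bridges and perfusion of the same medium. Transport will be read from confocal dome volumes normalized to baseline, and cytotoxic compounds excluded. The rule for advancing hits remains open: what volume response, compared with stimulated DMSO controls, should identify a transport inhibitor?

The tempting rule assumes that the field inflates control domes, so that an inhibitor gives less swelling. That requires the difference between stimulated and sham DMSO chambers to reflect mainly fluid transport.

Agar bridges and perfusion limit electrode products and heating, baseline normalization handles starting size, and the toxicity exclusion removes collapse caused by cell death. The field could plausibly move fluid, since 7.5 V/cm amounts to 75 mV across a dome 100 µm wide. However, it runs along the sheet and acts oppositely on the two sides of a dome, so net inflation cannot be assumed.

The field also does something else to the controls. MDCK monolayers undergo collective electrotaxis at a few volts per centimetre, and a sheet several millimetres wide on collagen has ample time to migrate in four hours. A dome is a blister in that sheet, whose volume depends on adhesion at its rim, tissue tension and leakage as well as pumping. As the surrounding cells move, domes may be displaced, merged or drained. Stimulated DMSO domes could therefore shrink even while transport increases.

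A nontoxic compound that merely slowed migration could then preserve domes, while a true transport inhibitor might be indistinguishable from already collapsing controls. If migration instead enlarged domes by peeling their rims, the same migration blocker would pass as a transport inhibitor. Sham chambers cannot resolve this, because they lack both directed migration and field-driven transport. How strongly migration changes these domes is unknown, but the single run leaves no material for sorting it out afterwards.

No volume response can yet be taken to identify a transport inhibitor, and the screen runs a serious risk of selecting for effects on motility. The aliquots should be held while a pilot tracks cell movement and dome volume under field and sham, using DMSO and a known transport blocker. Reduced field-induced swelling becomes a defensible hit rule only once conditions, such as confined islands, give stationary domes whose swelling that blocker suppresses.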